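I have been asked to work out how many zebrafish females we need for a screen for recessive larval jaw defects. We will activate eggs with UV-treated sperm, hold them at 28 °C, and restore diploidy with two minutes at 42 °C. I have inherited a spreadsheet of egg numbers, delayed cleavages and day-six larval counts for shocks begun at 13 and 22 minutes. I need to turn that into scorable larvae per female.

Those two times straddle the stage that tolerates heat best, the brief pause after pronuclear fusion and before prophase, near 18 minutes. I cannot interpolate that peak, and delayed cleavage tells me about doubling without predicting health. Before budgeting females, I will stain unshocked eggs to find when fusion ends, then shock siblings from several clutches every two minutes from 12 to 24. Higher yield per egg at 18 is unproven, so I will count larvae with inflated swim bladders per treated egg. Females needed equals larvae required divided by (that yield × eggs per female).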